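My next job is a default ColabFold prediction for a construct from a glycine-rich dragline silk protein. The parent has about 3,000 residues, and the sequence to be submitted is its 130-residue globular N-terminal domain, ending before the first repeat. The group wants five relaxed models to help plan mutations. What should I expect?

Silk makes me think about uneven evidence: when a search passes over part of a sequence, a predictor can leave that part unfolded for want of information. MMseqs2 can do this to long glycine-rich repeats, probably because it suppresses compositionally biased matches, so their coil calls for a depth check and a Jackhmmer rerun.

But that requires low-complexity sequence in the query, and mine stops before any begins. The search never sees the rest of the parent protein.

I expect the compact helical bundle typical of these domains. I'll run the defaults, relax the five models, and read pLDDT as usual when choosing positions to mutate.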